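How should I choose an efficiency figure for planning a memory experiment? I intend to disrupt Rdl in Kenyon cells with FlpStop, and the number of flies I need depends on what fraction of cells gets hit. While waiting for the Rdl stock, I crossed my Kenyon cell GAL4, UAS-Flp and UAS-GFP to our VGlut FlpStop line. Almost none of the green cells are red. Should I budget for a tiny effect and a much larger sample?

Don't carry that figure over. Kenyon cells are cholinergic, and a UAS reporter inside VGlut can stay dark in such cells despite GAL4 and Flp, possibly because the silent locus silences it too. They do express the receptor Rdl, so that allele may well label most of them. Predict each pairing of gene and cell separately. Measure double-positive cells divided by GFP-positive cells with the Rdl allele itself, and plan from that lower bound. Before calling the VGlut stock faulty, cross it to nSyb-GAL4 with UAS-Flp and look for red neurons elsewhere.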